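A biochemist would naturally assume that deleting a binding domain reduces binding. Yet talin, a protein that doubles back on itself, can recover more partner after such a deletion. Possibly the domain helps hold the molecule shut, concealing other sites that outweigh its own contribution.

Immunologists meet a similar reversal. Eliminating one of the two main T cell populations can make infected mice likelier to die, while eliminating both has little effect on survival. The mechanism is unknown. Both cases show that function need not fall steadily as more is removed.

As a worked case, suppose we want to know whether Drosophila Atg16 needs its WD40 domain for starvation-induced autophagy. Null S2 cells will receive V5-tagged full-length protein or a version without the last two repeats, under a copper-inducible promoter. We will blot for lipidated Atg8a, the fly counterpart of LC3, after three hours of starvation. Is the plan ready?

The design lets a partial removal stand for a complete one. Wherever the retained portion can hinder the rest, this understates what the system can do without the region. The surviving repeats occupy the position of talin's concealing domain or the lone T cell population, so a blank blot might falsely make the domain look indispensable.

For flies this is a suspicion, drawn from human ATG16L1. In HeLa cells, deleting one repeat can essentially abolish lipidation and prevent FIP200 binding although the site persists, perhaps because the propeller misfolds. Whole-domain deletion does less damage, but can postpone induction by hours and suppress basal turnover. Laboratories disagree about these effects, so test them before relying on either construct. Add a complete domain deletion and null cells, match expression, and measure flux at 0, 1, 3, 6 and 12 hours. Compare binding to fly FIP200, and measure long-lived protein degradation directly in unstarved lines.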